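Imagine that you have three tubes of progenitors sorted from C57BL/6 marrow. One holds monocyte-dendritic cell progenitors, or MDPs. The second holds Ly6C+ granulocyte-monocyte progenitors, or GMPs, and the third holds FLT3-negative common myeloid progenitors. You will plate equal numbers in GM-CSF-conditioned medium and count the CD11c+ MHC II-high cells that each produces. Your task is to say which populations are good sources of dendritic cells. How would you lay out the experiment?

The usual approach is to count every well on day 7, and its flaw is that it favours the fastest progenitor. Under these conditions, dendritic cells from MDPs peak within a week, while those from GMPs peak after the second week. Both your Ly6C+ GMPs and your FLT3-negative common myeloid progenitors run on that slower schedule. You could dismiss two productive populations simply by looking too soon, and waiting until day 9 would not fix it.

Why the delay? That remains unresolved. The cells may have intermediate stages to pass through, or their progeny may be waiting for signals from the ageing culture. Your plan is the same in either case.

Seed enough wells of all three populations for an early and a late harvest, so that you always have cultures of matching age. Count live dendritic cells in the first set on day 7. Give the second set a half change of GM-CSF medium every three to four days, however unpromising it looks, and count it on day 21. Judge the two slow populations on their three-week yield.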